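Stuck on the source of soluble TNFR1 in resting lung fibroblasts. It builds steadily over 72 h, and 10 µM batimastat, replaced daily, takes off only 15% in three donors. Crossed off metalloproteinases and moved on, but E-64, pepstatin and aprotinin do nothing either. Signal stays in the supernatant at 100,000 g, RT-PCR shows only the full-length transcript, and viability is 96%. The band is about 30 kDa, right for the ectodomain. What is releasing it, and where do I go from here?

My best bet is still ADAM17 or ADAM10, and I crossed them off too early. Even replaced daily, batimastat can leave days of basal shedding largely intact when it depends on ADAM17. That may not hold for TNFR1 in fibroblasts, so I'll let knockdown decide, starting now with two lentiviral shRNAs per enzyme and a non-targeting control, and confirming depletion at both ends of the collection.

The drug may simply block this cleavage incompletely. If shedding is the receptor's main way out of the cell, partial inhibition makes it pile up until the remaining enzyme releases it nearly as fast as it is made. A 72 h total then mostly measures synthesis.

I'll test the initial rate meanwhile. That means pretreating for 30 minutes with 10 µM batimastat or DMSO, washing, and collecting from separate wells at 1, 2, 4, 8 and 24 h with drug present. I'll use small volumes, concentrating if necessary, and measure surface and total TNFR1 alongside. Strong early inhibition that fades as cellular receptor rises would support this, as would a burst of release after washout. Any lysates left from the 72 h runs give me a first look now. Blocking PMA-induced shedding in the same medium will check that the batimastat is good, though not that it blocks basal cleavage.

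If the early block is there, I'll compare 1 µM GI254023X, which favors ADAM10, with 1 to 3 µM GW280264X, which hits both. Either way, I'll deplete the pair too, since they can cover for each other, and rescue the hit. Those need short collections as well, because an incomplete knockdown could hide in the same way. Inhibition by overexpressed TIMP-3, but not TIMP-1 or TIMP-2, would support ADAM17, with a caspase-3 check because TIMP-3 can kill cells.

If strong, verified depletion leaves release unchanged, the next candidate is an enzyme my panel missed, perhaps inside the cell. E-64, pepstatin and aprotinin all enter cells poorly, so those negatives say little. I'd try E-64d, AEBSF and a furin inhibitor over a few hours, and use surface biotinylation to see whether the released receptor ever reached the plasma membrane. Failing that, I'd map the fragment's C terminus by mass spectrometry to guide a small protease screen.

The spin, RT-PCR, viability and band size already argue well against vesicles, splicing and cell death, so I won't revisit those.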